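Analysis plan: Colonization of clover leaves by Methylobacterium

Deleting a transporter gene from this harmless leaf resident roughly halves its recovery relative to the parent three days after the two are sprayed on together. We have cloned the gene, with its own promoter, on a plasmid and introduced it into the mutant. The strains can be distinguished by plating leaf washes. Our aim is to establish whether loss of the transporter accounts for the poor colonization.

We will judge rescue at a harvest well into the population plateau, designated in advance as the primary endpoint. A parental growth curve will fix that date and two supporting harvests, during rapid growth and as numbers level off. Testing only on day 3 could wrongly reject the construct, because plasmid rescue can emerge long after a defect does, even with a native promoter. Evidence for this lag is thin and comes from Pseudomonas in bean, so our time course must establish whether it applies here.

The mutant, complemented mutant and empty-vector control will each compete 1:1 against the parent, with three replicates per harvest in each of three experiments. We will check plasmid retention throughout.

The competitive index is the recovered test/parent ratio divided by the inoculated ratio. We will analyze its logarithm and report confidence intervals. A complemented index not significantly above the mutant's means no detectable rescue that day. A higher index means partial rescue if below 1, and is consistent with full rescue if indistinguishable from 1. Should the mutant's defect fade, only harvests where it persists will be informative.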